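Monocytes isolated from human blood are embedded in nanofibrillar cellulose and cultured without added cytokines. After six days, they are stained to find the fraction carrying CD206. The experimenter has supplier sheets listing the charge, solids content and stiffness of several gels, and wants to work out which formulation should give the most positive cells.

A hasty choice would treat all negatively charged gels as equivalent and could forfeit half the positive cells.

The measured fraction reflects the donor, the gel's mechanics and the fibril surface. Comparing within a donor removes the first difference. Adjusting solids to match storage modulus at 37°C controls stiffness. Degree of substitution, roughly 0.162 times the group content in mmol/g, lets you check that the fibrils are similarly modified.

If charge were sufficient, anionic gels matched this way would behave alike. Instead, expect about four-fifths positive with phosphate, two-fifths with carboxylate and a quarter with sulfate. The group itself must therefore guide the choice, although the mechanism is unknown.

Start with autoclaved 0.5% phosphorylated fibrils at about 0.84 mmol/g. Since dilution softens the gel, additions must be concentrated. Mix one volume of 10× PBS into 19 of gel, then one volume of cells into 20 of the mixture. Final solids are 0.5% × 19/20 × 20/21, or about 0.45%.

This rests on few donors and one phosphorylated material, so test each supply alongside unstimulated and M-CSF/IL-4 controls.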